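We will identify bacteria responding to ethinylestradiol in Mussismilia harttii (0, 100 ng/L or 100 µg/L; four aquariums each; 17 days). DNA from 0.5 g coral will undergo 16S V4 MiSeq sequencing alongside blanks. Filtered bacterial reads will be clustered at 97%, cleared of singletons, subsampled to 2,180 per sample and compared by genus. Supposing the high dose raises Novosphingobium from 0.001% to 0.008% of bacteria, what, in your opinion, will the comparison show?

I picture myself as a Novosphingobium cell in the coral. Over 17 days at the high dose, my lineage gains eightfold on its neighbours. Could that gain vanish during collection? With prompt freezing, I have little time to divide or lose my DNA, and any extraction bias should affect both treatments similarly. My enrichment should reach the tube intact.

Now my 16S gene joins the crowd being amplified and sequenced. Even after our success, we are only one in 12,500 bacteria, up from one in 100,000, and just 2,180 reads will be kept. If reads roughly track cells, we can expect 0.022 reads per control sample and 0.17 per high-dose sample. A severalfold advantage in gene copies or amplification would still leave us below one.

With one sample per aquarium, that totals about 0.09 reads across the controls and 0.7 across the high dose. We have roughly a 92% chance of being absent from every control and a 50% chance of being absent from every high-dose sample. Singleton removal could erase us earlier if our cluster has only one read.

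So I expect the comparison to show no detectable Novosphingobium response. The genus will be missing or appear as a stray read or two, despite its real eightfold rise. To see it, I would use genus-specific qPCR or digital PCR relative to total bacterial 16S, or retain roughly a million bacterial reads per sample, giving about 10 versus 80.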